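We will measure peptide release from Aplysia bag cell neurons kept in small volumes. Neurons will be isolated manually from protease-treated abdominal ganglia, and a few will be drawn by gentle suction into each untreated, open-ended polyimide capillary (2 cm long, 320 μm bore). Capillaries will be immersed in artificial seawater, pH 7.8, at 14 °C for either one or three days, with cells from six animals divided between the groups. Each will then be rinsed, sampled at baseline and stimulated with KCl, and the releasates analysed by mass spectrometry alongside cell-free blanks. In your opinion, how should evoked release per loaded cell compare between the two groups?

The peptide starts in granules within the loaded neurons, so it could first be lost through cell death in stagnant medium. Each capillary holds about 1.6 μL, and no cell is more than 1 cm from an opening. Small solutes diffuse that far in roughly half a day. Oxygen delivery to the midpoint is roughly 20 pmol per hour, against a rough demand of 1 pmol per hour for each cold neuron. A few cells should therefore neither suffocate nor accumulate much waste; that would take dozens.

Peptide released spontaneously during culture diffuses away or is rinsed out, but bag cell stores are large, and two extra days at 14 °C should deplete them little. Rinsing could also remove whole cells, which would remain in the denominator. This would matter if attachment differed greatly with age, but a day generally allows settling and attachment, and counting cells after rinsing would reveal any imbalance. After stimulation, some peptide is degraded, adsorbed to the wall or lost during ionisation, but these fractions should be similar in both groups.

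Evoked release per loaded cell should therefore be broadly comparable at one and three days, with the same main peptides rising above baseline and no substantial decline from confinement.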